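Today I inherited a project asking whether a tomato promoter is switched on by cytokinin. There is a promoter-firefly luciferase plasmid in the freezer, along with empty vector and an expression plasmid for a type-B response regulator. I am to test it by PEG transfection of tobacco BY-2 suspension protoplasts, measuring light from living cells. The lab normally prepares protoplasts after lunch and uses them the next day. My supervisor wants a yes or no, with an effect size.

Our usual schedule could give me a false no. The plasmid will be expressed all night without hormone, and the stored luciferase would probably mask what cytokinin adds. With background B and induced signal S, I measure a fold change of 1 + S/B, which shrinks toward one as B builds. Dividing by each well's initial reading leaves that problem intact. I need to transfect early and measure that day.

1. I will prepare one transfection with the reporter and another with the reporter plus the type-B regulator as a positive control, remembering that the regulator may lift the background too. Extra plasmid lowers reporter output, so I will equalize total DNA with empty vector.
2. I will call the last wash time zero and leave the cells at about 25°C.
3. At 6 hours, I will split each batch into at least four mock and four treatment wells and bring D-luciferin to 200 µM.
4. I will read immediately and then every 5 minutes for an hour, making sure that the paired wells track together.
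5. At 7 hours, I will add trans-zeatin to 1 µM, or mock, and go straight back to recording for up to 10 hours. A fast promoter should crest 1 to 2 hours after dosing.
6. I will calculate each area under the curve (AUC) after treatment. Fold induction is AUC(treated)/AUC(mock), and hormone-specific activity is AUC(treated) − AUC(mock). My supervisor gets both.

The support for 6 hours comes from one Arabidopsis suspension culture, so I cannot assume that it is best for BY-2. My first run will include rests of 4, 6 and 8 hours plus overnight. I will choose the one with the clearest treatment effect relative to well-to-well variation, regardless of brightness.

If the wells shine but hardly respond, I will shorten the rest first. Before reporting a negative, I will also run qPCR on an endogenous cytokinin target to learn whether the cells responded at all.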